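The medium around a young brain organoid can contain no detectable T3 a day after its precursor, the thyroid hormone T4, is added. Nevertheless, the converting enzyme is readily found in sonicated tissue. The new hormone is possibly held inside the cells or degraded before it escapes.

A bacterial virus can be overlooked too. To leave a visible plaque on a bacterial lawn, it must spread through agar over repeated infections. Some phages fail at this on hosts in which their numbers rise in broth. Both methods confuse making a product with clearing a later hurdle.

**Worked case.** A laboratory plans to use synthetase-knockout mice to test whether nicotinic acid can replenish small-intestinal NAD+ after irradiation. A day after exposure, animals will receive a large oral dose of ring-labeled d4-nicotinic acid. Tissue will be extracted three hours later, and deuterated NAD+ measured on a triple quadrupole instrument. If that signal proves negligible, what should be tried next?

The hurdle here is carrying the ring all the way into NAD+. Like export from an organoid or spread through agar, it can fail while production continues, so an effective supplement might be abandoned. The phage case suggests the remedy of measuring net increase, although where the label goes must be learned from biochemistry.

Nicotinic acid can serve simply as a ribose carrier. Its riboside gives up the labeled base in return for endogenous nicotinamide, probably through BST1, and the resulting nicotinamide riboside supplies unlabeled NAD+. Whether irradiated intestine retains this capacity needs testing.

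Before changing the dose, compare dosed knockouts with equally irradiated knockouts given vehicle. Determine absolute M+0 through M+4 per tissue mass, and let the difference in total NAD+ decide whether replenishment occurred. If exchange is responsible, the gain should be mostly M+0, accompanied by more labeled nicotinic acid riboside and more unlabeled nicotinamide riboside.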